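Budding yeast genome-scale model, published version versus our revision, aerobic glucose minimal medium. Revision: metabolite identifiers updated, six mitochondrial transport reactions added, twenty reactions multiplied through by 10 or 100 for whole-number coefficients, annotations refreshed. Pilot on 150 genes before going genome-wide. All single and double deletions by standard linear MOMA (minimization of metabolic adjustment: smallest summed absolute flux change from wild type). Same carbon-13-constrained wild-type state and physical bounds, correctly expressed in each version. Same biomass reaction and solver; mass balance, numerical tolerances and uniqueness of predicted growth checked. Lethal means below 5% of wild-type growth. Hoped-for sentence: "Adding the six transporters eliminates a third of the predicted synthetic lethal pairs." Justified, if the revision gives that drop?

Let's follow a deletion through to the lethal call. The gene goes, its reactions close, and the displaced flux has to go somewhere. Linear MOMA picks the feasible rerouting with the smallest summed change, and we read growth off that solution. A new mitochondrial transporter could certainly offer a bypass, so the proposed explanation is plausible. But could anything else in the revision send the flux elsewhere?

Identifiers and annotations don't enter the calculation, provided they only relabel things. The starting state, physical bounds and biomass reaction are the same. Alternative optima or numerical noise could move a pair across the 5% line, but you've checked uniqueness and tolerances.

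That leaves the twenty rescaled reactions. Multiply a reaction's coefficients by 100 and the same chemical conversion is represented by a flux one hundredth as large. With the bounds converted correctly, exactly the same physical states are feasible, so maximum growth wouldn't change. MOMA, though, chooses among those states by adding up the numerical flux changes. A diversion that used to cost 5 units in that reaction now costs 0.05. So those twenty reactions have become ten or a hundred times cheaper to adjust, and the nearest solution may take a different route, with different growth.

Could that be enough to matter? Twenty is few in a genome-scale model, but many lethal pairs can hinge on one shared route. Pairs with no feasible way to grow would stay lethal under rescaling. However, MOMA also calls a pair lethal when growth is possible and the nearest solution simply gives it up, and those calls can flip. Single deletions can flip too, and a pair stops being synthetic lethal if either member becomes lethal alone. None of your checks would catch this, because each version correctly solves its own, different problem.

So the drop could come from the transporters, the rescaling or both, and this comparison wouldn't justify the sentence. I'd run the 150-gene pilot with each rescaled reaction's absolute flux change weighted by its factor of 10 or 100 in the revision, which restores the published distance measure. If a third of the pairs still disappear, you can credit the transporters, for those genes under linear MOMA.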